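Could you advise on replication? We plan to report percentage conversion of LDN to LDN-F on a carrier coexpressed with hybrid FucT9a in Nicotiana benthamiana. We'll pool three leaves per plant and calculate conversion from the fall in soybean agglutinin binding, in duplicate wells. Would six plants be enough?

Before counting plants, look at what the calculation assigns to a single product: everything that disappears. Other contributions to a total bias every replicate alike. DNA yield from fresh Eimeria parasites, for instance, overstates parasite DNA, probably because host and bacterial DNA comes along.

Your lectin loses its grip whether GalNAc is masked or absent, so more plants would only sharpen an overestimate.

FucT9a makes substantial fucosylated terminal GlcNAc beside limited LDN-F, whereas schistosome FucTD and FucTE suppress binding with mostly LDN-F. Consider switching, and budget first for mass spectra of PNGase A-released glycans, before and after β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase digestion. Count the resistant product 203 Da below LDN-F separately, and choose your plant number from the variation in those semiquantitative shares.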